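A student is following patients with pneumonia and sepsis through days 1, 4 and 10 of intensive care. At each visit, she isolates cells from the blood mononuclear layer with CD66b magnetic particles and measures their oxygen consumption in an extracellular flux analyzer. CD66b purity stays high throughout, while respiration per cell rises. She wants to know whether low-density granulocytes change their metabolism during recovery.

**Does steady purity mean she measured the same cell type each day?**

No. Selection in sepsis can recover CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high granulocytes. Both score positive, so a growing monocytic share could raise respiration without changing purity.

**How can she find out?**

The mixture's frequency is poorly known, so she should plot CD14 against CD66b for every isolate, including monocytes among the live singlets, and compare subset percentages across visits.

**What would make the measurement specific to granulocytes?**

She should remove CD14⁺ cells before selection, verify the resulting composition, and then measure respiration.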